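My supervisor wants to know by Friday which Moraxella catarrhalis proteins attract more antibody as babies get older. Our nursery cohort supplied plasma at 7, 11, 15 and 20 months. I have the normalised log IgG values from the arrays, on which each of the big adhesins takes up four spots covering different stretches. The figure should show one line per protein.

An immunodominant stretch can reach its plateau, or the scanner's limit, while responses to neighbouring stretches are still growing. An adhesin's maximum would then draw a flat line, with no switch of top spot to alert me. So I'll correlate its spots pairwise over each baby's visits, average across pairs and babies, and plot any bright adhesin with poor agreement. If one stretch stays high while others change, I'll add all four log values, that one included, and divide by four. Support for this is thin, so each adhesin gets checked individually.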